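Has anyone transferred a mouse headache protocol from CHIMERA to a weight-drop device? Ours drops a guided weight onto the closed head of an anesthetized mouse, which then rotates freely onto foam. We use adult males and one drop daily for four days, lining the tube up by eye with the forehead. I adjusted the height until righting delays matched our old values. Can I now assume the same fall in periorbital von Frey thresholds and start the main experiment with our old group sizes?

Matching righting time is the customary way to transfer an injury model, but it matches only the duration of unconsciousness. Facial sensitization can vary separately. With repeated rotational impacts, a hit centered over bregma can produce clear allodynia, while one about 5 mm farther forward can leave thresholds around sham level despite an equal righting delay. Aiming by eye at the forehead could put you at either position.

I would do the following before committing the main cohort.

1. Get control of where the weight lands, which matters most. Make a positioning guide based on the eyes and ears that still lets the head move on impact. Ink the striking face, and check on a cadaver that the spot overlies bregma. Keep checking marks during real sessions.
2. Find out where your old protocol struck. Its effect size is a reasonable first guess only for the same location.
3. Run a randomized pilot with shams and a bregma group. Add a fixed forehead position if you are considering keeping it, using the same weight, height and number of drops.
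4. Measure periorbital thresholds blind six days after the final drop. Fit threshold = sham mean + site effect, and obtain a confidence interval for the direct contrast between positions.
5. Back this up with grimace scoring near day five and trigeminal ganglion Egr1 near day seven. Brain glial markers alone will not do, since forward hits can raise them too.
6. Calculate new group sizes from the drop and variability at your selected position.

Should mice right slowly but respond normally to the filaments, inspect placement before raising the tube or doubting the assay. Use the bregma group as your intended positive control.

The evidence for this site effect is narrow and comes from male mice on CHIMERA, so your pilot is also the test of whether it carries over to weight drop. There is no known cutoff distance, and normal thresholds on one day do not exclude spontaneous pain or changes at other times.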